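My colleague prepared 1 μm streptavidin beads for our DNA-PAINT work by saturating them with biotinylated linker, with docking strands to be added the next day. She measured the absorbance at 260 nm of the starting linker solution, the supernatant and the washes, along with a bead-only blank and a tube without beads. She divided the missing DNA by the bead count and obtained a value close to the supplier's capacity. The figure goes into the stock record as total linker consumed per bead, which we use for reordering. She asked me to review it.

Her approach is right for this purpose. Bulk loading becomes misleading when it is taken as the number of docking sites that imagers can use. On streptavidin beads saturated with linker and then hybridized with docking strands, that number can be about a thousandfold below capacity, although the evidence covers only one product. An imager binding model would need a count based on binding events over the whole bead.

Her figure, however, records how much linker the beads take out of solution. A strand is consumed whether or not an imager ever reaches it, so accessibility does not enter the calculation. Counting binding events would not answer her question, because it does not measure total DNA loading.

I would sign off after going through the ordinary mass balance.

1. Confirm that the absorbance readings lie within the instrument's linear range and that the supernatant and washes are free of beads, which scatter light.
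2. Subtract the appropriate blanks. The bead-only blank accounts for absorbing material released from the bead stock.
3. Convert each absorbance to concentration by dividing by the linker's extinction coefficient and the path length. Multiply by the volume of each fraction to obtain moles.
4. Subtract the moles in the supernatant and all washes from the moles added. Use the tube without beads to correct for loss to plastic, and check that the remaining difference is well above the measurement noise.
5. Multiply the bound moles by Avogadro's number and divide by the number of beads. For scale, 500 pmol on 10⁹ beads corresponds to about 3 × 10⁵ linkers per bead.
6. Enter the value with its uncertainty and the bead lot. When ordering, allow for the excess linker used to reach saturation.

Agreement with the supplier's capacity is a sensible check here, since both figures describe total oligo bound. Her entry can stand, and no microscopy is needed.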